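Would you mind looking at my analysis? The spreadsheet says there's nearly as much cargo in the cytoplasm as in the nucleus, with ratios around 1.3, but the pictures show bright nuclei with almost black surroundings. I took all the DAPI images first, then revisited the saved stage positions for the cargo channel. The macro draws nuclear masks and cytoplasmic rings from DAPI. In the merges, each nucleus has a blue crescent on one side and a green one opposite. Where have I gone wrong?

Your channels are misaligned, most likely because the stage didn't return to exactly the same positions. That explains the crescents. The nuclear masks include dark cytoplasm while the rings catch bright nucleus, pushing the ratio towards 1.

You can probably rescue these images. Shift DAPI to match the cargo using Translate in Fiji or a translation-only registration, field by field because the offset may vary. Regenerate the masks, shrink them by two or three pixels, and leave a similar gap outside the nucleus before the ring. Subtract cell-free background, and check the outlines on the cargo images before trusting the ratios.

Negative controls with dim nuclei may need aligning by hand or reimaging. Next time, take both channels at each position before moving the stage.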